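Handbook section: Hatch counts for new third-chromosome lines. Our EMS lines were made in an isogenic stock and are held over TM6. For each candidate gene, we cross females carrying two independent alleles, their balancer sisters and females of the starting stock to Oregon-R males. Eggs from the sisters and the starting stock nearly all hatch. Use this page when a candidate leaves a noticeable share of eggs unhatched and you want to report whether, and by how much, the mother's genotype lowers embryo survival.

1. Look at the two controls first. Hatch counts mislead when an inbred starting stock is itself subfertile, because the deficit then depends on which control you choose. That calls for staging timed embryos and comparing genotypes with and without the background arrests. Both of our controls hatch well, so ordinary counts answer the question.

2. Lay out 300 to 400 eggs per maternal genotype, drawn from several cages run in parallel. Replicate cages keep one bad plate from deciding the result.

3. Hold the plates for 48 hours at 25°C, so that slow embryos have time to hatch.

4. Calculate hatch rate as 1 − (unhatched eggs / total eggs). Eggs are easier to count than larvae, which crawl away.

5. Report the mutant's deficit against each control, with confidence intervals. The two estimates should be close, since the baselines agree.

6. Read a clear deficit as a maternal effect. The fathers are wild type, and the two independent alleles complement unrelated induced mutations. Staining is needed only if you also want to know when development fails.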